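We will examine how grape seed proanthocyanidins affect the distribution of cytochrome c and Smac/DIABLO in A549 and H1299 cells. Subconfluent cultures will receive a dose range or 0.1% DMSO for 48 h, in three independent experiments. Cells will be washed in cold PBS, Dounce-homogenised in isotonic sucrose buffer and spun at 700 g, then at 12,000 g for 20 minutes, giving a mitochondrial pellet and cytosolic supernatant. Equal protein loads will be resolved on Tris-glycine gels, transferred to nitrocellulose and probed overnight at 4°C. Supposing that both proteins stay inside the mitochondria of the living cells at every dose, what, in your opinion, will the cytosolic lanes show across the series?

Let's start with what this fractionation was built for: fresh tissue such as liver, whose cells break easily while their mitochondria stay sealed. We rely on that gap in toughness, and on the pellet staying out of the supernatant. Cultured carcinoma cells need more strokes, so we should expect a little outer membrane damage even in the DMSO sample. Isotonic sucrose limits this, and 12,000 g for 20 minutes pellets most mitochondria, including fragmented ones.

Could treatment narrow that gap? If stressed mitochondria tore more readily, we would see apparent release rising with dose. But we would need breakage to climb well above background in organelles that were still sealed in the cell, and nothing here points to that. Cells that have already died and detached will mostly leave with the medium and washes, provided we harvest the attached layer.

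We might also wonder about the proanthocyanidins themselves, since tannins bind and precipitate proteins. To distort the lanes, enough would have to reach the homogenate to compete with its abundant protein. We wash away the free compound, and the larger oligomers enter cells poorly, so that effect should be small.

So we expect cytochrome c and Smac/DIABLO to be faint or undetectable in the cytosolic lanes, at about the DMSO level across all doses in both lines, with strong bands remaining in the pellets. Any faint signal is homogenisation background, which we keep steady by using the same stroke count throughout.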